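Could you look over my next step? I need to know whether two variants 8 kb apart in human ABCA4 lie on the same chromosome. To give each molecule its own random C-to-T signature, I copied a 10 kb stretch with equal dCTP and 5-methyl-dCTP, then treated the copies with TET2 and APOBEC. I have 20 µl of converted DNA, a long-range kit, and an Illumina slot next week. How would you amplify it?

Put 5-methyl-dCTP into this PCR too. Your signatures are already fixed, so the kit's ordinary dNTPs look sufficient, but they can give little or no product from converted templates this long. The methylated nucleotide can restore efficient amplification, and it pairs with G, so the signatures survive.

Check that your polymerase reads uracil and accepts the analog, and that your primer sites resist conversion or convert predictably. Start with 50 µl containing template, enzyme, 1× buffer, about 2 mM magnesium, 0.3 µM of each primer, 200 µM each of dATP, dGTP and dTTP, and **100 µM each of dCTP and 5-methyl-dCTP**.

After two minutes at 94 °C, cycle through 15 seconds at 94 °C, 30 seconds of annealing, and 10–15 minutes at 65–68 °C.

The evidence is only qualitative, so run an ordinary-dNTP tube alongside. Sample both between cycles 15 and 30, and take the earliest adequate 10 kb band. If it is weak, adjust the methylated fraction before the extension temperature. Sequence unconverted DNA as well to restore the original bases.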